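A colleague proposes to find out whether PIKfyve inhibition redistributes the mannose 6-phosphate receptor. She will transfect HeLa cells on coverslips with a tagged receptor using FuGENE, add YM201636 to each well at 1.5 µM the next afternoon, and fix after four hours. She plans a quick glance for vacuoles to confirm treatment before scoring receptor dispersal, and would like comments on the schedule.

The dosing step needs revising. Experience at the bench, though not a controlled result, is that YM201636 can easily form a precipitate where transfection reagents are in use, and hers cannot be presumed an exception. Her glance could miss a substantial loss, as one fifteenth of her dose, 100 nM, mildly affects HeLa cells in four hours.

She should rinse all coverslips at least three times with complete medium, which works for transfected HeLa cultures, and then apply inhibitor in fresh medium. I recommend proceeding with those rinses and a microscope inspection for precipitate before fixation.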